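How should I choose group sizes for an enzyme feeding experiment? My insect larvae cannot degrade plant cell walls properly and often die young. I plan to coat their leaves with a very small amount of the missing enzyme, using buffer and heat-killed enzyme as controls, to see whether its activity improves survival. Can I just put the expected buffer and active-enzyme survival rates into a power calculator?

That will probably give you too few larvae. When leaf protein is hard to reach, even a little heat-killed enzyme can be valuable food and partly restore survival. Assume that group falls halfway between the others, and calculate power for the two smaller gaps. Halving a gap roughly quadruples the animals needed. Also add an unrelated protein, such as albumin, at the same mass. Its advantage over buffer estimates the protein benefit, while active versus heat-killed estimates catalysis. The evidence is limited to one system, so check the halfway assumption with a pilot.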